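Correcting chlorine measurements for interference is the purpose of dividing by the lead-containing ions that detect it in a mass spectrometer. Phosphorus, however, lowers those ions more than the chlorine signal, probably because their products remain reactive. The correction overshoots.

Likewise, total GSK3β protein is used as the reference for its phosphorylated form on blots. The drug CHIR99021 can lower the total, for reasons unknown, raising the ratio with no real gain. Both methods rely on a standard that the sample's condition alters.

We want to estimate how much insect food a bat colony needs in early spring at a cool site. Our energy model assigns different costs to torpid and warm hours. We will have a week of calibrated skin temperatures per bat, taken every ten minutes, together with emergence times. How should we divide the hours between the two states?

Any dividing line needs a standard for a warm bat, corresponding to the lead ions or total protein. The obvious candidates, the mode and the pre-emergence reading, both sink with torpor, because bats can stay cold for days and even leave with cold skin. Cheap torpid hours would be charged as warm ones, overstating food needs. Use the following convention, which has not been validated against metabolism.

1. Pool each bat's valid readings for the whole week.
2. Set its cutoff at the 80th percentile minus 3°C.
3. Count runs of two or more readings below the cutoff as torpor.
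4. Plot the percentile on the trace and confirm that it is truly warm. More than about a fifth of readings must be warm for this to hold.
5. Where it is cold, enter that bat's torpor time as a lower bound.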